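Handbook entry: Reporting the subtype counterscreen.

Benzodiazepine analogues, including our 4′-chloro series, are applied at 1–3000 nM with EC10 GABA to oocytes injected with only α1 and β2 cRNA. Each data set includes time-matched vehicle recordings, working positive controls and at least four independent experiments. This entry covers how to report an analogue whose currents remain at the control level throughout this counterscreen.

These receptors have no γ2 subunit and therefore no classical benzodiazepine site. A flat curve can conceal inhibition when potentiation at that site offsets it, which cannot happen here.

1. Divide the current with compound by the GABA-only current, correcting against vehicle recordings to remove rundown.
2. Read the curve directly. Flumazenil curves are unnecessary because there is no classical-site potentiation to remove.
3. Report no detectable modulation of α1β2 receptors over the tested range. Name the subtype, because γ2-containing receptors may respond differently.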